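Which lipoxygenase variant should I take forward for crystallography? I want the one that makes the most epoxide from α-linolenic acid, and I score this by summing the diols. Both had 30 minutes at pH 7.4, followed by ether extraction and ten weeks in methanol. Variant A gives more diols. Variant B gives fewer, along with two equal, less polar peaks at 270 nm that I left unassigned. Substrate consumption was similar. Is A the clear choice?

You cannot rank them until you identify those two peaks. A diol score assumes that all the epoxide hydrolyzed, as leukotriene A4 would. Some 15,16-epoxytriene apparently comes through neutral incubation and ether extraction intact, and weeks in methanol convert it into equal amounts of two 9-methoxy-16-hydroxy adducts. Your score may therefore omit part of B's output.

Check the pair by GC/MS as silylated methyl esters, looking for mass 410 and, after hydrogenation, a fragment at m/z 201. If they match, label them as storage artifacts and recalculate for both variants, using molar amounts:

Estimated epoxide yield = (hydrolysis diols + both methoxy adducts) / substrate consumed.

B overtakes A if its extra adducts exceed its shortfall in diols. Bear in mind that double dioxygenation can also supply 9,16-diols after reduction, and that this sum misses any epoxide still intact.

The surviving fraction is unknown, so there is no standard correction factor. Survival itself is inferred from just one enzyme system. Before committing to crystals, divide new extracts between methanol and dry acetonitrile, and confirm that the pair develops only in methanol.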